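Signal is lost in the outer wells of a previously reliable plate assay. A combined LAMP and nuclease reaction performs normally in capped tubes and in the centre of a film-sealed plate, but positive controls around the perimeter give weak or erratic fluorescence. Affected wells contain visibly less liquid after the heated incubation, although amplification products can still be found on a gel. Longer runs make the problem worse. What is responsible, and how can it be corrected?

The cause is evaporation through the film seal. The perimeter usually gets the least sealing pressure and lid heat, so those wells lose water fastest, concentrating the salts and magnesium. LAMP can make product early, which explains your gel, while reporter cleavage has to continue in a worsening mixture. The falling liquid level also makes readings erratic.

I would make these changes, in order:

1. Improve the seal. Use optical cap strips or a heat seal if your plate and reader allow it. Otherwise, apply fresh qPCR film to dry rims and press firmly with an applicator, especially around the edges. Since the assay used to work, check for a new film or plate lot.

2. Check the lid and plate fit. Look for warping, a missing compression pad or a failing lid heater. Set the lid at least 10 °C above the reaction temperature. Droplets under the film suggest a cool lid, whereas low volume under dry film suggests a leak.

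3. Protect the liquid. Use 20 to 25 µL reactions and, if there is no heated lid, overlay with 15 to 20 µL of mineral oil, checking that fluorescence still reads properly.

4. Shorten the run. Stop once your weakest positive separates reliably from the blanks.

To check the fix cheaply, fill two plates with buffer and fluorescein, seal one the old way and one the new, and weigh them before and after your longest incubation. Each milligram lost is about a microlitre escaped. Spin them down and compare edge and centre volumes, since condensate will return but leaked water will not. Then run one positive master mix across edge and centre wells, with blanks, and look for matching onset times and final signals.

If losses persist, fill the perimeter with water and use the inner wells, or run important samples in capped tubes. Clean the instrument with a compatible DNA decontaminant too, because leaking seals can release amplicon and cause false positives later.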